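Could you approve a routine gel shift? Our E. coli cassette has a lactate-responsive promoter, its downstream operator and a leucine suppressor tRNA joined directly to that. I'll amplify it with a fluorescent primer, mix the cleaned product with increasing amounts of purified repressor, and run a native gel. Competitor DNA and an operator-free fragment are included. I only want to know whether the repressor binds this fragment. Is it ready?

Your junction caught my eye, because it puts a control sequence at the head of an RNA that needs a precise end, and cells don't always remove such additions. In E. coli, this operator extension can wipe out suppression, with RNase P proving insufficient for reasons still unclear. Anyone measuring readthrough would want a hammerhead ribozyme cleaving immediately before the tRNA.

But that defect can mislead you only if your readout depends on the tRNA working. Your tubes contain DNA and repressor, and you are measuring whether they associate. The cassette could make entirely useless RNA in cells without changing that answer.

Run it as written, and look for a concentration-dependent shift that the operator-free fragment lacks. You have no reason to add a ribozyme for this experiment.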